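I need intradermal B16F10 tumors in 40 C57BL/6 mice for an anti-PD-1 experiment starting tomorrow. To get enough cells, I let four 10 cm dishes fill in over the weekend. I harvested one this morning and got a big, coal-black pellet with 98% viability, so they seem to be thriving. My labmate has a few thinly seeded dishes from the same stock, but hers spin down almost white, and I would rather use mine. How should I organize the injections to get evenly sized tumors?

A coal-black pellet with excellent viability is what B16F10 tends to give after growing to 80–100% confluence. Crowded cells darken and extend dendrites, probably because they are shifting into a differentiated, slower-growing state. Their membranes remain intact, so trypan blue passes them, but they produce smaller tumors or none. Your labmate's nearly white cells are the better ones.

Postpone tomorrow's session unless she can spare enough cells that meet the conditions below.

1. **Discard your dishes and thaw another vial.** The 98% reading does not rescue this batch.
2. **Keep every passage under 80% confluence.** Use DMEM with 10% serum, make the first split at 50–60%, and passage three to five times. The ceiling is about 6 × 10^6 cells per 10 cm dish, which a seeding of 1.5 × 10^6 can reach within a day. Time your own cultures, cover weekends, and get extra cells by adding dishes.
3. **Look at the pellet after each spin.** Continue with gray or white, and start over with black. Darkened medium and branching cells are also warnings.
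4. Choose mice seven to nine weeks old whose shaved skin is pink. Gray or black skin is growing hair and tends to leak.
5. Confirm at least 95% viability, chill the cells on ice, and deliver 2 × 10^5 viable cells per mouse within an hour. If the bleb does not follow tugged skin, you went too deep.
6. On day 4, look for tumors mostly 2–4 mm wide, exceeding 2 mm in over 90% of mice. If you fall short, revisit color, density, counts, viability, and depth.
7. Decide now to exclude tumors under 2 mm that day, before allocating antibody. Size the arms for a day 12 spread of about 5–15 mm.

The color evidence comes from one laboratory and does not prove that melanin is responsible or that darkening is permanent. If you change medium or subline, check color against a sparse culture and your own tumor measurements.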